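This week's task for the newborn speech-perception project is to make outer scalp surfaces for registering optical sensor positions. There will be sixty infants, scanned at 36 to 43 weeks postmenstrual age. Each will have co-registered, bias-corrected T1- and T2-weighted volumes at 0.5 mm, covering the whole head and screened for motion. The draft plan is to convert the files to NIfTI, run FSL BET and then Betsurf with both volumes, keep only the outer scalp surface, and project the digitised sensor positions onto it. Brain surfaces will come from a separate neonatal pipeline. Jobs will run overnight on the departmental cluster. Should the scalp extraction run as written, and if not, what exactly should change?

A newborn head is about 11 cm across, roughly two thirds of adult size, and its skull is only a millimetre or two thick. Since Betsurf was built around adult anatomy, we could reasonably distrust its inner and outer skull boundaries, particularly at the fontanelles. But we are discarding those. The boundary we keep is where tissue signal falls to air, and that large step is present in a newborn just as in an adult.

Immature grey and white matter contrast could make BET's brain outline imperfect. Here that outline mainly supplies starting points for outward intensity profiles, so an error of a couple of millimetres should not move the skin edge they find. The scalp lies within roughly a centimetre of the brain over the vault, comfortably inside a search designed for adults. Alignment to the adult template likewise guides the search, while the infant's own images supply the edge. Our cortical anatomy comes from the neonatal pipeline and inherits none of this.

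None of this establishes that Betsurf picks the right edge when given two images. It shows only that the edge is within reach. Our coverage, screening and alignment remove several faults, but they cannot make the scalp look the same in both contrasts. If T1 already shows it clearly, what do we gain from T2, whose main use is the skull we are discarding?

On principle we might expect it to be merely redundant. Only experimental testing on neonatal heads indicates that it tends to make the scalp fit worse, with errors roughly twice as large, in older newborns as well as younger ones. The cause is unsettled and the evidence thin. Plain T1 thresholding tends to match T1-only Betsurf on average while making smaller worst errors, which matters because each sensor lands on one local patch.

We should drop T2 to avoid that risk, and extract the scalp from an Otsu-thresholded T1 mask filled in all three planes. Hand-tracing a few infants and examining the largest discrepancies will tell us whether this is accurate enough on our scans.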